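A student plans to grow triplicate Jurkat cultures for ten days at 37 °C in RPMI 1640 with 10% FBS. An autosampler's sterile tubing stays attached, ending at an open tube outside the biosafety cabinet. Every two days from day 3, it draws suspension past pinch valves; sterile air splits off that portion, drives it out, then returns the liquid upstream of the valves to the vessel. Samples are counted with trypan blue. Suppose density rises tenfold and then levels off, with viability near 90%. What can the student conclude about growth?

A trypan blue count registers cell-sized objects and whether their membranes exclude dye. Bacteria are far too small to pass for Jurkat cells, and evaporation could not plausibly concentrate a culture tenfold. Without proliferation, counts would stay flat or fall, so the rise reflects growth.

The plateau could have another cause if bacteria entered at the open outlet, travelled up the wet tubing and spoiled the medium. However, the liquid returned to the vessel comes from upstream of the valves and has never reached the outlet. The downstream portion is driven outward by sterile air, and closed valves separate it from the culture between draws. Bacteria would have to cross a purged line and a pinched section against that flow, which is possible but unlikely over four samplings. Contamination heavy enough to halt growth would also usually bring marked cloudiness, tiny particles between the cells and collapsing viability within a day or two. Viability near 90% fits that poorly.

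Ordinary medium limitation fits well. From a typical seed of roughly 0.2 million cells per mL, a tenfold rise reaches the usual Jurkat ceiling of roughly 2 to 3 million.

The student can conclude that the cells proliferated through about 3.3 net doublings and then reached a largely viable plateau, most likely set by nutrient depletion and waste accumulation. Counts every two days from day 3 describe that overall pattern, although they are too sparse to give a precise exponential doubling time.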